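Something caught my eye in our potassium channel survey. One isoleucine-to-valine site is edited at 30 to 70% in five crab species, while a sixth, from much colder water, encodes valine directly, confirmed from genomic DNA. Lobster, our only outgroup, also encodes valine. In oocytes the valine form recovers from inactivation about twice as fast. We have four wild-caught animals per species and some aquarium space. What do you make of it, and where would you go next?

It's a good candidate for temperature adaptation, but the direction of change is open. With valine in lobster, the cold-water crab may simply retain the ancestral state, while the others acquired isoleucine and use editing to partly restore valine. Even then, editing needn't be mere compensation, since ancestry shows only that valine was tolerated and having both forms may be useful. The kinetics show that the site matters functionally, but one cold species can't establish a link to temperature.

- I'd resolve the ancestry first, because it's cheap. Place your six species on a phylogeny and add public decapod genomes, especially other crabs and hermit crabs. Avoid relying on transcriptomes, where editing can look like encoded valine. A cold species nested among editors favours a return to valine, while one sister to them fits retention.
- Next, acclimate one editing species to three tolerable temperatures for three to four weeks, with six to eight animals per temperature across replicate tanks. You'll need more crabs, so use the existing samples to estimate variance. Measure editing by amplicon sequencing from the same ganglion, including other edited sites to detect a general temperature effect.
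- Compare both channel forms at the habitat temperatures, since the twofold difference may change in the cold.

A selective rise in editing in the cold would support thermal tuning. A flat response would leave evolved differences possible, and I'd then sample independent pairs of cold and warm species. Pure compensation predicts replacement by genomic G at least at the neutral rate, but testing that takes many sites. Evidence on this is mixed, so check any such result against different species sets and rules for calling ancestral editing.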